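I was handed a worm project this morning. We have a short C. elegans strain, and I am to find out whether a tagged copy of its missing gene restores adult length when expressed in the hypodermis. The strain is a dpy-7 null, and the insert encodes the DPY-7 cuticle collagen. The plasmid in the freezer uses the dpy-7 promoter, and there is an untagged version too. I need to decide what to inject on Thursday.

Would elt-3 be safer? For a Smad I would start there, because collagen promoters can fail alone despite hypodermal activity, and I would try adding pharyngeal expression before excluding the tissue. Even that preference needs checking locally, as labs disagree. But my insert is a cuticle collagen under its own promoter, so it should appear when it is needed. I will use the existing plasmids, raise several lines and measure laying adults. I will calculate 100 × (transgenic mean / sibling mean − 1) and compare tagged with untagged rescue.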